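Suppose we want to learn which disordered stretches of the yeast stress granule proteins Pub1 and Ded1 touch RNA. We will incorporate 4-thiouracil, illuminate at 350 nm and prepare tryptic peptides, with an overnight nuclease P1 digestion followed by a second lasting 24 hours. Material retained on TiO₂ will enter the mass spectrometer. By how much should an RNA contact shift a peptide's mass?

The telling detail is P1 followed by TiO₂, where enzyme specificity alone predicts the wrong leading adduct. P1 leaves 4-thio-UMP, and subtracting H₂S gives a shift of 306.0253 Da. More identifications, though, carry another HPO₃:

306.0253 + 79.9663 = 385.9916 Da.

That term belongs mainly to the nucleotide rather than to a phosphorylated residue, although we cannot yet say what puts it there. A search finds only the shifts it allows, so we specify both. Arithmetic cannot promise a net gain, so we compare against 306.0253 alone at a 1% false discovery rate, and adopt the pair if it adds well-supported matches.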